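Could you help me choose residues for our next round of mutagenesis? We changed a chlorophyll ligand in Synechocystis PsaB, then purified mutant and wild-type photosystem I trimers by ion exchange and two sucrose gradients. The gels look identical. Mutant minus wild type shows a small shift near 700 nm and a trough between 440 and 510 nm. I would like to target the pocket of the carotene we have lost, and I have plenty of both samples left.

Before designing primers, establish that an integral carotene is missing. Loose carotenoid can survive two gradients unequally, and a wild-type excess would produce your trough despite identical gels.

Dilute both samples twofold with sucrose-free buffer and run them together on fresh 10–30% sucrose gradients in 0.05% dodecyl maltoside. Remeasure the trimers, scale each spectrum's 550–750 nm area to its chlorophyll count, and overlay the old and new differences. If the trough disappears while the red shift holds, it was loose pigment. If it shrinks, repeat. Pursue the pocket only if it persists and pigment analysis of the repurified trimers agrees.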